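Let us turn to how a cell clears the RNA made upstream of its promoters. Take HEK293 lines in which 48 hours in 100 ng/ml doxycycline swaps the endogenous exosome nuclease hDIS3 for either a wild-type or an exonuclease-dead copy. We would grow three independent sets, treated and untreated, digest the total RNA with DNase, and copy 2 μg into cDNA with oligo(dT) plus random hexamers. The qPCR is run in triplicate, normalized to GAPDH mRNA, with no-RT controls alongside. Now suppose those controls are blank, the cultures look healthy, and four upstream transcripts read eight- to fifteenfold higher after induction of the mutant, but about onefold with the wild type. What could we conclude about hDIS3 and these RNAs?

We could conclude that the exonuclease activity of hDIS3 is needed to keep these four upstream transcripts scarce in HEK293 cells. Since hDIS3 is a catalytic subunit of the nuclear exosome, the natural explanation is that it normally degrades them soon after they are made.

The strength of the argument lies in the comparison between the lines. Both receive doxycycline, both lose their endogenous enzyme, and both make a replacement. If the drug or the swap itself raised these RNAs, we would see a rise with the wild-type copy too. Instead, that copy holds them at their starting level, and they accumulate only when the replacement cannot digest RNA from its 3′ end.

We can also trust that we are measuring RNA. Rare, largely unspliced transcripts are easily confused with genomic DNA, but the DNase treatment and blank no-RT controls deal with that. The random hexamers let us copy transcripts whether or not they carry a poly(A) tail, so detection does not depend on their polyadenylation.

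Might our reference have moved instead? For normalization alone to produce this result, GAPDH mRNA would have to fall by roughly 90%, and only in the induced mutant. That is implausible in healthy-looking cultures, and with the same 2 μg of RNA in every reaction, it would be obvious as a delay of three to four cycles. A modest drift in GAPDH would adjust our numbers while leaving the conclusion intact.

Finally, the size of the effect makes sense. The abundance of an RNA reflects the balance between synthesis and decay, and a normally short-lived species can build up many times over within two days once its removal slows. These upstream regions are thus transcribed more than their low RNA levels suggest, and the cell relies on the hDIS3 exonuclease to clear the products.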